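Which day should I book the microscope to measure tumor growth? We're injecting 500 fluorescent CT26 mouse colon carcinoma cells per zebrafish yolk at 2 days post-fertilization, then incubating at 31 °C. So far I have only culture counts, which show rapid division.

Book every day, and pilot yolk against the perivitelline space with identical cells and temperature. Cells that flourish elsewhere may multiply, stall, or fade in yolk, and one session can hide a reversal. In one mouse melanoma model at 31 °C, expect about 170% of initial burden by day 3 (250% for tumor-repopulating cells), then sudden loss at 5 to 6 days post-fertilization. Dexamethasone prevents this loss, suggesting host immunity. Outcomes differ across labs, so plot your own curves, and fix a peak day for analysis only if one appears.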